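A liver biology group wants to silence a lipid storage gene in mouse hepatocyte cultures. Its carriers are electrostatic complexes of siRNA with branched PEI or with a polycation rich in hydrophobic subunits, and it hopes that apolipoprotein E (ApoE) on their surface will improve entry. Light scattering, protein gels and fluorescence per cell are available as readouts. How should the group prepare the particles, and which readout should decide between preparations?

Begin with what produces each signal. Light scattering reports on particles in buffer, and a gel reports the protein that pellets with them. Cellular fluorescence is a sum:

Signal = background + surface-bound siRNA + internalized siRNA.

Only the last term reflects entry. Quenching with trypan blue suppresses the surface term, and free siRNA supplies a baseline for comparison.

Because neither buffer measurement contains that last term, neither can certify delivery. Polysorbate 80, which anchors ApoE on solid nanoparticles, can increase ApoE binding and leave size and charge looking normal while reducing polyplex uptake to baseline. Disassembly in medium is a possible but unproven explanation.

The procedure therefore omits surfactant. Combine polymer and siRNA in 10 mM HEPES, pH 7.2, wait 30 minutes, and incubate with 12.5 µg/mL ApoE for an hour at room temperature. Rank preparations by quenched fluorescence and knockdown against uncoated controls.

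The polymer itself must now hold the protein, so expect little improvement from PEI and more from the hydrophobic carrier. Support for this pattern is limited, and those controls will test it in hepatocytes.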